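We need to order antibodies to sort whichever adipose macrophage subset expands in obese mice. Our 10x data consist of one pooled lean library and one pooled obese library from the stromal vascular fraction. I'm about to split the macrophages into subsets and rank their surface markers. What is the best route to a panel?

Take Cmss1 and Cdk8 out of your clustering features, along with Gm42418, Malat1 and your usual exclusions, before choosing antibodies. They can be inflated throughout one library, producing an "obese" subset that no gate will recover. This rests on observation alone, so check your samples by comparing obese against lean separately in macrophages, T cells, endothelium and progenitors. Also exclude unrelated genes that at least double in all four, or halve in all four, but retain coordinated inflammatory programs. Recluster, and build the panel around subsets that still have convincing markers.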